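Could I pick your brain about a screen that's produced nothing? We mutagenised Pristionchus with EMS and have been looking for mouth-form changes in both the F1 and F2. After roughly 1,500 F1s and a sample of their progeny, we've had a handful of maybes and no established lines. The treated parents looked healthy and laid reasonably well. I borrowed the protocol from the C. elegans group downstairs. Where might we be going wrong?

My first suspicion is weak mutagenesis, followed by too few F2s per family. The C. elegans protocol does work in Pristionchus, but healthy parents don't tell you whether the EMS did. The quickest check is whether your F2 plates contained dumpy, uncoordinated or sterile animals and dead eggs, which should be easy to find.

- If those were scarce, fix the treatment. Use fresh EMS at about 50 mM for four hours at 20°C with rocking, making sure the oily droplets dissolve before adding well-washed worms. For an F2 screen, use J4s, staged by eye because development is slower than in C. elegans. A pilot at 25, 50 and 75 mM will identify a dose giving visible mutants with workable fertility.
- If they were common, look at your sampling. Most alleles will be recessive, so scoring F1s adds little. Four F2s from a carrier give a 68% chance of including a homozygote, while ten give 94%. Single the F1s and score 10 to 12 progeny each.
- If the maybes reverted, they were probably ordinary plasticity. Mouth form shifts with crowding, starvation, diet and liquid culture, and even the mostly eurystomatous PS312 produces some stenostomatous animals. Score well-fed young adults on agar beside untreated controls, confirm the teeth by DIC, and retest about 30 progeny per candidate. If your strain gives a mixed ratio, switch to a strongly biased one. Convincing F1s that still don't transmit could be mosaics, which can follow late treatment in C. elegans because EMS lesions may take several divisions to become mutations. That may not hold in Pristionchus, but if you want dominant alleles, treat a batch as young larvae and compare transmission.
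- If the maybes died or were sterile, recover the mutations through heterozygous siblings, which means keeping each family plate until the retest is done.

Before scaling up again, run about 100 F1 families and continue only if visible mutants appear. If you work on P. pacificus, also have someone hide a few eud-1 mutants among wild types to test whether your scoring and retesting recover them. Should both checks pass, you probably just need more families, so aim for another 2,000 to 3,000 in manageable batches.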